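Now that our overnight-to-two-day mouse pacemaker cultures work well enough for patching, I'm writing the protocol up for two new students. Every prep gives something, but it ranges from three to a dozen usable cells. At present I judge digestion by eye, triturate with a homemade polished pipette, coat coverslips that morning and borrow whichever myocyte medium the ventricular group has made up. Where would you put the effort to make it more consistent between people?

I'd put most of the effort into digestion and trituration, because that's where your judgment is hardest to pass on. Reserve one lot of each enzyme, dose by activity from single-use aliquots, and fix the tissue size, volume, agitation and temperature measured in the tube. Time your next few preps and make the median of the good ones the default, with photographs of underdigested, ready and overdigested tissue.

Make a matched set of pipettes by measuring the bore of your best one. Specify the stroke rate and duration, film yourself doing it, and give calcium reintroduction a timed schedule.

Stop borrowing medium now, since that's the easiest variable to remove. Ventricular recipes may contain BDM, in which most mouse node cells can shorten and round up by the second day, leaving just a few to patch. Adopt the base recipe behind your best preps if you can trace it. Otherwise, start with serum-free M199 containing ITS and 0.1 mg/mL albumin. In either case, use 20 µM (S)-nitro-blebbistatin in place of any BDM to preserve shape, protected from light and washed out before patching. Ordinary blebbistatin at about 6.5 µM also works, with a small loss of spindles. The benefit may not hold in every lab, so first split a few preps with BDM as the control and compare the percentage of spindles across whole fields. Same-morning coating is fine if it's always the same, for example 20 µg/mL laminin for an hour at 37°C.

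Have everyone log spindle and total counts at plating and at recording, which separates isolation problems from culture losses. Then run two or three preps alongside each student, swapping after dissection to see where yields diverge. Some spread will remain with tissue this small, so compare their averages over several mice.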